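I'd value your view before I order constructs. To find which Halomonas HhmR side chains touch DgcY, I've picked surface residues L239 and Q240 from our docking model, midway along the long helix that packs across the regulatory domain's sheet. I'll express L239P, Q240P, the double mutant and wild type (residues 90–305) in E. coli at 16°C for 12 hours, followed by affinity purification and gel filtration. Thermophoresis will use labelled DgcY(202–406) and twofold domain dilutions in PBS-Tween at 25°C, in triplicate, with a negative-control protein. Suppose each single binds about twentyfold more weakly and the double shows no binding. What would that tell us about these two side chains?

Proline lacks the backbone NH needed for helical hydrogen bonding, and its ring crowds the preceding turn. Midway along a helix, it usually causes a kink or local unfolding. Since this helix packs across the sheet, either substitution could disturb the whole binding surface, even in a protein that looks normal on gel filtration.

Your result would therefore suggest that binding needs an intact helix or fold, but it wouldn't show that either side chain touches DgcY. Prolines at non-contact positions could give the same pattern.

I'd order L239A, Q240A and the double alanine instead, plus an alanine control outside the predicted interface, and compare folding by circular dichroism and thermal melting.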